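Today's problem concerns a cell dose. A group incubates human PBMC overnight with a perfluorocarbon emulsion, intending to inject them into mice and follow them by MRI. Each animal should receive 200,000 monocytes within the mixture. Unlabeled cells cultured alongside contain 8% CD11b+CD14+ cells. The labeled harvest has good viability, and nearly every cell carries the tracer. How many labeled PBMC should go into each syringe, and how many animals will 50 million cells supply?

You probably divided 200,000 by 0.08 and got 2.5 million cells each, enough for twenty mice. But that 8% describes unlabeled cells. After overnight labeling, expect the measured monocyte fraction to be roughly tenfold lower, even with low-attachment flasks and scraping. Viability and uptake won't warn you, because neither tells you which cell types came back.

So multiply the baseline by 0.06 to 0.12. You get about 0.5 to 1%, meaning your syringe might hold only 12,000 to 24,000 identifiable monocytes. For budgeting, use the cautious factor of 0.05. Now 200,000 / (0.08 × 0.05) is 50 million cells. That's the whole harvest for one animal, so the design needs rethinking.

These factors rest on little evidence. Before ordering mice, culture labeled and unlabeled cells from several donors and compare absolute monocyte yields. Stain a cold EDTA rinse of the flasks to find cells left behind. Add CD64 with HLA-DR, because monocytes with dim CD14 would still count toward the dose. And if cells really are missing, remember that those remaining may not migrate like the original population.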